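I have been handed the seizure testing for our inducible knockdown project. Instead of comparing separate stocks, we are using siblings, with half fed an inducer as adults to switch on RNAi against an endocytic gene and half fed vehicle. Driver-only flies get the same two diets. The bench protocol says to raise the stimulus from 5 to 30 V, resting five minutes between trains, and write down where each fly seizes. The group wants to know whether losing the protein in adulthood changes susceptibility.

What would it mean if an induced fly never seized? By 30 V, I would already have stimulated it five times. Subthreshold trains can apparently protect against later seizures even with these rests, and the knockdown could alter how much. Using siblings does not cancel that. I could report a high threshold for resistance that my own procedure created.

So my main need is a second set of flies that never gets the weak trains. I will pilot both starts, looking for a high one well above the usual responder voltage. If controls rarely seize from the low start, I will try starting fresh flies higher before lengthening pulses.

Assuming 20 V suits our rig, I will randomize every condition to begin at either 5 or 20 V, climbing by 5 V to 30 V. Trains will last 2 s, with 0.1 ms pulses at 200 Hz and five-minute gaps. The first seizure ends the run. Single-pulse giant fiber checks will tell me whether a quiet preparation still works.

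My primary result will be the proportion seizing, with Fisher's exact test for induced versus vehicle under each schedule. Driver-only flies get the same analysis to reveal effects of the inducer itself. Low-start seizure voltages go in a separate table, since they describe only responders. High starts cannot locate thresholds under 20 V.

For schedule dependence, I will compute D = (induced − vehicle, low) − (induced − vehicle, high), with approximate standard error √Σ[p(1−p)/n] over those four proportions. Twenty flies apiece leaves roughly ±40 percentage points at 95% confidence, so I could miss a moderate interaction.

Resistance under both schedules would support reduced susceptibility. If it appears only from 5 V, I will add high-start flies held an extra 15 minutes to test mounting time. I will fit no censored model unless the schedules agree. The evidence is slim, and vesicle depletion remains an untested explanation.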